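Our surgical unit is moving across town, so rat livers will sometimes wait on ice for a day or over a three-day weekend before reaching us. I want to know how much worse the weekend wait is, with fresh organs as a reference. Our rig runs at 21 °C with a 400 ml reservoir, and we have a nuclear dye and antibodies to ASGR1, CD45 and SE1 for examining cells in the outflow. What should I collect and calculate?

The natural first move is to catch the initial washout and see how much of it is hepatocytes. That could persuade you that the weekend wait is gentler. After severe cold injury, intact hepatocytes emerge later, and their early share can be nearly an order of magnitude below that seen with moderate injury.

Let the first 100 ml run off separately, then recirculate your 400 ml for three hours with matching pressure limits for all livers. Take your sample from the mixed reservoir at the end, ahead of any rinse, so that it includes the late arrivals.

Pellet at 200 g and stain within an hour. Express ASGR1-positive cells lacking CD45 and SE1 as a percentage of whole nucleated cells, and keep the absolute counts. The group with the higher percentage is the more injured.

Experience with this readout is limited, so check it against aspartate aminotransferase release and bile production on your rig. It can rank your delivery schedules, but it cannot pass or fail an individual liver.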